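When an inhibitor alters two processes that feed one measurement, its nominal target is held responsible for both. The error can have either sign.

Consider a labelled antibody fragment carrying a cell-penetrating peptide. Whatever binding an excess of unlabelled fragment removes is usually called receptor-specific. Yet some binding also disappears from nominally receptor-negative cells, possibly because nonspecific contacts are displaced, so specificity can be overstated.

Conversely, aminooxyacetate can increase bacterial hydrogen sulfide release although it is given to inhibit production. It probably also disables sulfide-consuming enzymes that use the same cofactor as its target. Taken literally, the subtraction gives the producer a negative contribution.

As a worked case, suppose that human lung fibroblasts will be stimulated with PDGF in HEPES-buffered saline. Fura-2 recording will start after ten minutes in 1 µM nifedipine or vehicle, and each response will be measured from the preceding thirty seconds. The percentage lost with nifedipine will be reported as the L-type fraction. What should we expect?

This fraction is another single-blocker subtraction, with channel entry as the intended process and other calcium handling as the counterpart of nonspecific binding or sulfide consumption. If the drug raises the starting level while the peak stays put, the fraction will be positive even without channels. A continuing rise could instead hide real block.

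Such errors are plausible because nifedipine alone can raise lung fibroblast calcium at 1 µM, though the evidence is narrow. Before calculating anything, look for entry with about 50 mM KCl replacing equimolar NaCl. Its absence in PDGF-responsive cells argues against L-type involvement. If entry occurs, record two pre-drug minutes and the whole wash-in against vehicle, and calculate the fraction only for a blocker that is silent alone.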